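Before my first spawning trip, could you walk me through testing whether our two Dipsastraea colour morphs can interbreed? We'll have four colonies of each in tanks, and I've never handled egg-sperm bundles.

Cross individual colonies in both directions and compare fertilisation between morphs with that within them. All combinations of eight colonies, including selfs, plus eight sperm-free blanks take 72 vials, ideally duplicated. If you're short-handed, use three colonies per morph.

Isolate colonies in separate tubs before sunset, starting a few nights before predicted spawning, and watch under dim red light. Record release times, since these alone can separate morphs in nature.

The bundles float. Collect them with a wide-mouthed pipette and swirl gently in a 100 µm sieve standing in a little filtered seawater until they break. Save the sperm that passes through, then wash the eggs through several baths of sperm-free seawater, keeping them submerged. Give each colony its own equipment.

Within two hours, combine about 100 eggs with 20 mL of sperm at a million per mL, counted by haemocytometer and diluted just before use. Hold at sea temperature without shaking, as embryos fragment easily. Score cleavage at three to four hours and swimming larvae after two to three days. Recheck selfs and blanks at about six hours, since selfing may start late.

Similar, high success within and between morphs shows compatibility, provided blanks and selfs stay near zero. A few percent could be selfing from leftover sperm even with clean controls, so genotype those larvae before calling them hybrids. Failure only counts if the same gametes worked within their morph. Repeat on another night if possible, save adult tissue and larvae in ethanol to confirm parentage, and label everything in daylight.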